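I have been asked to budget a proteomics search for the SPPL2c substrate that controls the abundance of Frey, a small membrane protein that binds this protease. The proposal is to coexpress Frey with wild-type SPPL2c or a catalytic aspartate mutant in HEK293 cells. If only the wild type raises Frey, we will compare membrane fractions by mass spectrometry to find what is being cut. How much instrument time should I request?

My first instinct is to price wild type against mutant, but that could fund a search for a cut that isn't required. Aspartate mutations also weaken Frey binding, probably exposing it to degradation. SPPL2c altered in its PAL motif keeps both aspartates and raises coexpressed Frey despite being inactive.

I need replicate transfections of vector, wild type and both mutants at similar protease levels, blotted for Frey and a known substrate. If Frey rises without substrate cleavage, the search loses its premise. I'll budget for those blots and book no instrument time yet.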